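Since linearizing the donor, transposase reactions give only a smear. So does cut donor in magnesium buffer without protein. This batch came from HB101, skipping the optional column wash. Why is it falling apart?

The likeliest cause is endonuclease I carried over from HB101, which is endA positive. The wash you skipped removes it, and magnesium activates it, so the DNA degrades without transposase.

- Prepare the donor again with that wash, or preferably from an endA mutant such as DH5α or TOP10.
- To rescue uncut stock, extract with phenol and chloroform, ethanol precipitate, and store in TE. Discard anything already smeared.
- To confirm, incubate about 200 ng of uncut donor for an hour at 37 °C in reaction buffer, with and without excess EDTA, beside a trusted plasmid. Degradation of only this batch, blocked by EDTA, implicates the prep.

If the trusted plasmid also degrades, replace the buffer and water. If only digested DNA does, replace the restriction enzyme and its buffer.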